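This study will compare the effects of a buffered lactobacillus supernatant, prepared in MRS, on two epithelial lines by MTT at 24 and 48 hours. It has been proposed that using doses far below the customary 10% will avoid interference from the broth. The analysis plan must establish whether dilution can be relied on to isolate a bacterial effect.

At customary doses, broth damage can be misread as bacterial activity. MRS alone halves the 24-hour signal near 3% in BEAS-2B and near 30% in H69, and tolerance declines with longer exposure. Dilution is a sensible first attempt, but its success is not assured: bacterial activity could fade before the broth becomes tolerable.

Each line will therefore receive uninoculated, pH-matched MRS in twofold steps from 40% to below 0.1%, with untreated wells and cell-free blanks. For each time point, the limit will be the highest concentration retaining about 90% of the untreated signal.

Supernatant and broth will then be paired in twofold steps from 4% to 0.0625%. Their blank-corrected ratio will be calculated only within that limit, and lines will be compared only at doses both tolerate. A null result will apply to those doses alone.

Should greater exposure to large molecules be required, the 10 kDa retentate will be diluted in RPMI-1640, which lessens toxicity without abolishing it, and titrated afresh. The primary analysis will use the paired low doses that pass the broth check.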